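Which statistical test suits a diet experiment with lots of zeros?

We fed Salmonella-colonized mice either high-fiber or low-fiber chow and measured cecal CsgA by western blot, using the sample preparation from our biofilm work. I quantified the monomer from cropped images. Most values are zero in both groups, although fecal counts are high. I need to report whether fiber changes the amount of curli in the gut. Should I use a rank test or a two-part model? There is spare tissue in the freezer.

Neither test will help until you know what those zeros mean. Biofilm preparations normally use formic acid once, and curli in gut tissue can withstand that. It then sits in the loading well, outside your crop, so a curli-rich cecum can score zero.

Divide some washed, SDS-insoluble material into equal portions, each representing 50 mg of tissue, and give them zero, one or three cycles. A cycle means dispersing the pellet in 500 µL of fresh 90% formic acid in a hood, freezing everything for 1 hour at −80°C, and freeze-drying for 24 hours in an acid-rated machine. Resuspend in SDS sample buffer, clarify, load promptly without boiling, and blot the entire gel, wells included. Run uncolonized cecum alongside to identify nonspecific staining.

If signal leaves the well and appears as monomer (15–17 kDa) and dimer, your original numbers reflected incomplete release. Reprocess both diet groups with three cycles, adding more where signal remains confined to the well.

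Even then, be wary of fold changes. The evidence for this preparation is qualitative, and complete recovery has not been established. Report detection per mouse together with bacterial load.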